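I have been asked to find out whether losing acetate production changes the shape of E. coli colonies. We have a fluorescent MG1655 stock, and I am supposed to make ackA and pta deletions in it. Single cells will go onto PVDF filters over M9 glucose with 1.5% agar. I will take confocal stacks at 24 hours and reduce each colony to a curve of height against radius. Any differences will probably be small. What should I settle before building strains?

I should delete fliC first, make both mutants in that background, and use the ΔfliC parent as my control. Starting from our stock looks safe because the agar is hard, but my cells will be sitting on the filter. They can still move there, perhaps in a film of liquid, and that makes colonies lopsided and inconsistent. Averaging such colonies around a center could blur away the effect I want. Without flagellin, they grow reproducibly and with axial symmetry.

I will leave flu and fimA alone. These adhesins are phase variable, but reproducibility does not require their removal, which might itself change shape.

The support for this is visual and comes from one set of conditions, so I cannot say how much scatter I will lose. I will image our stock beside ΔfliC at 24 hours, checking for round outlines, matching profiles in different directions, and agreement between independent replicates. Then I can compare mutants at closely matched ages, including their local slopes, since curvature may be all that changes.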